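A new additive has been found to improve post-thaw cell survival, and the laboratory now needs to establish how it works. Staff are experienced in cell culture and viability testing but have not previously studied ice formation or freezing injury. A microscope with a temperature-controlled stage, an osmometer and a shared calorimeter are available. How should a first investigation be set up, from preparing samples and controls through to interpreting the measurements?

Start by testing whether the additive changes ice growth. Prepare freezing medium alone, three additive concentrations and a sugar control matched by osmometer, each in triplicate. Include polyvinyl alcohol at 1 mg/mL as a positive control, and keep salt present, since pure water gives false positives. Also run washed cells at your freezing density with and without additive, since an additive that is inactive alone may slow ice growth when cells are present.

Rapidly freeze 2 µL between coverslips, hold at −8 °C (colder with DMSO), and compare crystal sizes at 0 and 30 minutes. Then measure melting temperature and ice fraction by calorimetry.

Slower coarsening at equal ice fraction indicates recrystallization inhibition, whereas less ice suggests conventional solute action. Check that effective doses match those improving 24-hour survival. If the additive leaves the ice unchanged both with and without cells, investigate membrane protection, and test nucleation by seeing whether seeding removes the benefit. Include cells given additive only after thawing to reveal effects on recovery.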